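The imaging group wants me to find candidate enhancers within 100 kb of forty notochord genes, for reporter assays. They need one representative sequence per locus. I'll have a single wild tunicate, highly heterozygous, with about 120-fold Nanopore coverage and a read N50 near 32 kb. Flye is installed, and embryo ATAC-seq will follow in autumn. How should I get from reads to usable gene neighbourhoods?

I need one continuous path, and my data describe two. Wherever alternative paths diverge far enough, an assembler is liable to emit them separately and end its contigs at the junctions. Throwing away the spare path later won't reconnect anything.

Here the paths are alleles. A gene could be severed from its enhancer, or appear twice so that its ATAC reads map ambiguously. Either way, I'd give the group too few candidates.

I'll start with Flye and one purge_dups pass, noting N50 and BUSCO scores. If duplication is low and the neighbourhoods are intact, that will do. If not, the flagged haplotigs become my read filter. I'll align to the full assembly with LAST and last-split, remove reads that land on haplotigs, and rebuild from nothing with all the others. About 60-fold should remain in filtered regions, enough to assemble, though I'll have to revise the purging cutoffs each time. When no more haplotigs are flagged, I'll line up all the saved rounds. The one with the best mix of long contigs and few duplicated BUSCOs, with completeness intact, gets polished and searched, whether or not it came last.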